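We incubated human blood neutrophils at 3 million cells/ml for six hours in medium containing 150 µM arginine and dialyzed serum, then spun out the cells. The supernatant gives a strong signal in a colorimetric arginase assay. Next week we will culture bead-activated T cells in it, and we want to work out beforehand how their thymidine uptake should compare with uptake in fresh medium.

A neutrophil supernatant carries two opposing effects that develop at different speeds. A small, unidentified T cell stimulant appears within minutes, whereas arginase removes arginine over days.

For conditioning time t, arginine at harvest equals starting arginine minus the average consumption rate multiplied by t. The enzyme assay cannot supply that rate, because it measures capacity under optimized conditions.

Now define R as counts in supernatant divided by the same donor's activated medium control. Define S as that ratio with arginase blocked throughout. Then R = S × F, where F is the fraction of proliferation that arginase permits. Through 24 hours, S is well above one and F is near one, so R exceeds one. By about 48 to 72 hours, given enough neutrophils, F falls below 1/S and the direction reverses. Your six-hour supernatant should therefore enhance proliferation, perhaps severalfold.

These timings rest on limited evidence. Check them by harvesting at 30 minutes and 6, 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the start, and finding where R drops below one.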